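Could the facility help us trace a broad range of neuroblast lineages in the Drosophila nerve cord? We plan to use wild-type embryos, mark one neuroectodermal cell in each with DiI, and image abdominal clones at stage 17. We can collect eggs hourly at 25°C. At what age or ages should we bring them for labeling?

You are marking progenitors that begin work at different times, which can bias a collection if the mark only takes once a cell is ready. That seems to happen with heat-induced Flybow labeling. Recombination appears to follow delamination, often after the first division, so one early shock undersamples late neuroblasts and misses first-born neurons.

Your label, however, needs no recombination. DiI enters the membrane on contact, stays there until the cell delaminates, and passes to its descendants, including the first.

One early age will therefore do. Bring embryos ready for labeling at about stage 7, and we will mark cells at a range of neuroectodermal positions, then raise them to stage 17.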